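Ultraviolet absorbance is meant to tell the kineticist how much enzyme is in an assay, so that activity can be expressed per molecule. With enzymes that fold poorly in bacteria, it probably counts misfolded copies too, and turnover appears low. In general, a method that responds to a whole class overstates any single member.

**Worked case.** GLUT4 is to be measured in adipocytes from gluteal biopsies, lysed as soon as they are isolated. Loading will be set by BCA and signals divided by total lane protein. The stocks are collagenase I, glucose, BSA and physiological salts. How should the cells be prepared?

Both protein measurements respond to a whole class, so foreign members will swell them. Cellular protein corresponds to active enzyme and carried-over BSA to the misfolded copies, with GLUT4 per microgram underestimated as a result. Unlike misfolded enzyme, however, this contributor need never enter the tube.

Use no BSA at any stage. Once added, it remains after three washes and can attract antibody at 60–65 kDa, close to GLUT4. Omission appears to preserve yield, although this is little tested. Shake minced tissue in salts, 5 mM glucose and 0.05% collagenase I for 45–60 minutes at 37°C. Pass it through 250 µm nylon, wash the floating cells three times, and lyse two volumes with one of 1% SDS containing protease inhibitors.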